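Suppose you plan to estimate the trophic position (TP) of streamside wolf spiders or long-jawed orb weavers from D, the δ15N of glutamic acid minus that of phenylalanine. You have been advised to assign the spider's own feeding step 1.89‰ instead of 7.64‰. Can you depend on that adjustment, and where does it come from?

It is a sound default for these spiders, although its exact size is uncertain. To see what it achieves, follow D up the chain.

Producers start at β_mix = 3.4f − 8.4(1 − f), with f the algal share of dietary protein and the remainder coming from C3 plants. A spider stands TP − 1 steps above them. If exactly one is a spider step, the other TP − 2 each add 7.64‰. The spider appears to add much less, taken as 1.89‰:

D = β_mix + 7.64(TP − 2) + 1.89

Rearranging gives:

TP = 2 + (D − β_mix − 1.89)/7.64

The standard form, TP = 1 + (D − β_mix)/7.64, credits that last step with only 1.89/7.64, or a quarter, of a level. The adjustment thus offsets a probable underestimate by adding 0.75 to every spider, leaving differences among them unchanged.

The spider step's standard deviation, 1.39‰, amounts to about 0.18 of a level, much less than the shift itself. Use the adjusted equation, and propagate that uncertainty along with the errors in f, D and the other constants.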